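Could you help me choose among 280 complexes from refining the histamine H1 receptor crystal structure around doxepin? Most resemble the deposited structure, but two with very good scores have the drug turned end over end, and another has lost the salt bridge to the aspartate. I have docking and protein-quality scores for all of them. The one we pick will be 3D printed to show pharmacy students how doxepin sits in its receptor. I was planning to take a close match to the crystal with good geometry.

A pocket's ability to recognize other compounds need not follow the accuracy of its own ligand's pose. That matters in virtual screening, where oddly posed models deserve benchmarking too. Your print only has to show doxepin's observed binding, so go ahead as planned.

Align the complexes on the crystal's pocket backbone, and keep those with ligand RMSD below about 2 Å and the salt bridge intact. Drop the three oddities. Choose a close match with good protein quality, inspect it for clashes, and export it for printing.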